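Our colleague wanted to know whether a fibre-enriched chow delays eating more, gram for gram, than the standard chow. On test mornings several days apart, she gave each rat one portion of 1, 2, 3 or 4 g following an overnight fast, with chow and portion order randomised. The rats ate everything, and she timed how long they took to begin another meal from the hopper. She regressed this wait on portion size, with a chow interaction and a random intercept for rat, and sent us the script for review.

Keep the regression on portion size and write it up. Grams eaten fails as a predictor when an animal starts a meal with earlier food still in its gut, as freely feeding rats often do. In that situation, one estimates the remainder with a square-root emptying model, adds the new meal, and regresses the following interval on the total.

Here, every portion followed an overnight fast, and each session supplied one interval. Starting fullness was close to zero, so the reconstruction would simply return the portion sizes already in her spreadsheet. Her fitted intercept also allows for baseline waiting, which keeps it apart from the extra delay per gram.

She should inspect the residuals for curvature and unequal spread, and add random slopes if the data support them. The interaction between chow and portion size answers her question, and she should report it with a confidence interval and the predicted waits at a shared portion size. The conclusion applies to fasted rats over the 1 to 4 g range that she tested.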